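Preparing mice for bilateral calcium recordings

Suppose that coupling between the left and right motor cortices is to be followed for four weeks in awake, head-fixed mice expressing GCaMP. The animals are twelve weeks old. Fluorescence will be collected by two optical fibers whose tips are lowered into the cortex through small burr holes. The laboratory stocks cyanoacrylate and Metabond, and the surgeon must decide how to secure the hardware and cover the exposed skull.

Ordinary dental cement is appropriate. Self-curing adhesives cause optical trouble when the brain is viewed through them, as in widefield imaging through intact skull. Bubbles and drying marks then become permanent blind patches, which is the reason to prefer UV-cured NOA61 under a coverslip, where defects can be removed before curing. That advantage varies between laboratories and needs checking with weekly images wherever it is adopted.

Here, the fiber tips lie inside the cortex. Light travels within the fibers and never crosses the cement, so the cement only needs to hold firmly. Proceed in the standard way.

1. Measure the transmission of each fiber implant, and reject any that are chipped or transmit poorly.
2. Provide anesthesia, analgesia, warmth and eye ointment under the approved protocol. Expose the skull aseptically and level it in the stereotaxic frame.
3. Remove the periosteum, then clean and dry the bone, since tissue and moisture weaken the bond.
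4. Drill the holes at matching left and right coordinates, and stop any bleeding.
5. Lower each fiber slowly to its target, and protect exposed tissue with a little surgical silicone.
6. Mix the Metabond according to its instructions and build it around the ferrule bases, leaving enough bare ferrule for the mating sleeves. Let it harden before releasing the holders.
7. Cement the head plate in place and cover the remaining bone.
8. Fit dust caps, provide postoperative care, and allow recovery before habituating the animal to restraint.

At each session, confirm that the implant is firm, clean the ferrule faces and use the same excitation power. Record a control channel near 405 nm to help identify movement artifacts before correlating the two sides. At the end, verify both tip positions histologically.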